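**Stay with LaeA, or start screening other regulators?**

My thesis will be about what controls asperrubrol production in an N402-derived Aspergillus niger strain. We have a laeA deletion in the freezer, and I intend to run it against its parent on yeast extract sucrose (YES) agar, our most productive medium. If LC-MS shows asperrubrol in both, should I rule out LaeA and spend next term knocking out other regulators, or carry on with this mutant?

**Best answer**

Testing on the most productive medium is the usual choice, but here it could make you discard a regulator that matters. In your lineage, laeA mutants keep making asperrubrol on YES while making little or none on Czapek yeast autolysate (CYA) agar. The cause hasn't been established.

Put triplicates of both strains on CYA, with YES in parallel, for seven days at 25 °C in the dark. If possible, include liquid nitrate minimal medium, where the asperrubrol loss also shows. Extract the strains identically, then divide the mutant's mean peak area by the parent's within each medium. Report each ratio separately, since even a visible peak on YES may be below the parental level.

Record the agar pH too. The mutant fails to acidify some media, which might account for the CYA loss, so any pH difference calls for a buffered repeat before you claim direct control.

Carry on with LaeA and build a complemented strain. If it reverses a clear, replicated loss on CYA, conclude that asperrubrol depends on LaeA on that medium.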